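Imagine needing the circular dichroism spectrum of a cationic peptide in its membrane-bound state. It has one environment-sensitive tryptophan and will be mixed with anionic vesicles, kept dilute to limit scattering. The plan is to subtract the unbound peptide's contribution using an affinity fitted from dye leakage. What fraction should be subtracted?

Each spectrum sums two populations: S = fS(free) + (1 − f)S(bound), where f is the free fraction. Tryptophan emission also adds, so a two-band fit estimates f as the free-band amplitude divided by that of equally concentrated peptide alone.

Leakage could give another f. For L18W-PGLa on POPE:POPG, its coefficients are up to about eightfold higher. Post-binding events, bound tryptophans that stay wet, and mismatched concentrations are competing possibilities, none clearly leading.

Therefore check both against recovery-corrected, vesicle-free filtrates at two or three identical compositions. Subtract each sample's own emission-derived fraction, substituting the filtrate value if they diverge.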